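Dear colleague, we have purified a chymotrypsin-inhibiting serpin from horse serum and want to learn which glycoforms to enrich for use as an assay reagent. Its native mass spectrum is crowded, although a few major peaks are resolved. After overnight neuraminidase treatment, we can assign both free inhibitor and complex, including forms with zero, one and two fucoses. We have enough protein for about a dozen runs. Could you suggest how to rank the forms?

Binding ratios measured after a glycosidase describe the digested molecule, even for sugars the enzyme never touches. Human M1V alpha-1-antitrypsin keeps its core fucose through desialylation yet loses that sugar's advantage with elastase, apparently because the effect runs through the sialylated tips. Desialylated human alpha-1-antichymotrypsin, however, retains glycan effects. Neither predicts your horse protein, so ranking only the clean spectra could discard your best form.

1. Spend six runs on three independent pairs of untreated and digested serpin, holding the chymotrypsin dose constant and substoichiometric.
2. Verify that digestion finished. Your two-fucose peak adds 292 Da and could conceal a 291 Da sialic acid.
3. Match forms that differ solely by 146 Da, keeping sequence variants apart.
4. Take R as complex signal over free signal, and F as the one-fucose R over the zero-fucose R, in each condition.
5. If the conditions agree within your tolerance, the digest is a reasonable proxy for that pair. Otherwise, rank by untreated values, since your reagent will be sialylated.

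Where untreated peaks cannot be resolved, label the ranking as established only for desialylated protein.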